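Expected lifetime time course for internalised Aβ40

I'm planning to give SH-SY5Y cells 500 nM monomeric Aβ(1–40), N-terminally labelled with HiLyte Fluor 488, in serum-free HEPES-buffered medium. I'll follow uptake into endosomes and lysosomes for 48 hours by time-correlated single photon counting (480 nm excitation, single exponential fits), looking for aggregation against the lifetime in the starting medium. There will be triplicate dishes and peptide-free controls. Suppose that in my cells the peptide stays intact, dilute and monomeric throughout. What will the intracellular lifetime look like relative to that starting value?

Fluorescence lifetime measures how long a dye stays excited, so it does not depend on how much dye is present as long as the molecules remain well separated. This assay detects aggregation because packing labelled peptides together lets the dyes quench one another, shortening the lifetime. Dilute, intact monomers do not provide those contacts.

The peptide will move from about pH 7.4 in the medium to roughly pH 4.5 to 5 in lysosomes, which would matter if the dye changed protonation state over that range, as fluorescein does. HiLyte Fluor 488 is largely insensitive to pH across this range, so acidification should not produce a meaningful change.

The intracellular lifetime should therefore stay close to the value in the starting medium, with an essentially flat trace over the 48 hours. Any offset from the intracellular surroundings should be small and steady. Vesicles may brighten as peptide arrives, and the fits will become more precise, but you should see no progressive shortening.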